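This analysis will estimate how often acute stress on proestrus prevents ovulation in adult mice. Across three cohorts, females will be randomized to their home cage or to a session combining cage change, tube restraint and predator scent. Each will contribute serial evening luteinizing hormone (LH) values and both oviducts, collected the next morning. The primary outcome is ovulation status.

Every oviduct with an unswollen or empty ampulla will be teased open completely, in all three cohorts. Most stressed mice lacking a surge have no oocytes, but an occasional one has them beyond the ampulla and would otherwise be misclassified as blocked. That observation rests on few animals and remains unexplained.

We will report three outcomes independently of LH: ampullary oocytes, oocytes further down with timing unconfirmed, and no ovulation detected by collection. The last will require both oviducts to be empty throughout.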